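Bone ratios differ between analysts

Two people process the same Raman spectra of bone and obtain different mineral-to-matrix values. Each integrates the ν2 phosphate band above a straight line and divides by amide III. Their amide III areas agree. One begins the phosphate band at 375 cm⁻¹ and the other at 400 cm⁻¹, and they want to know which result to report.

Between those starting points lies an organic-matrix shoulder, centred near 393 cm⁻¹ and extending to about 410 cm⁻¹. Beginning at 375 counts it as mineral, whereas anchoring at 400 lifts the baseline and sacrifices phosphate. Both results are biased.

Instead, anchor near 370–378 and 495–505 cm⁻¹ and resolve 375–500 cm⁻¹ into five non-negative Gaussians. Assign one to the shoulder, within 388–397 cm⁻¹. Initialise four for phosphate at 420, 430, 450 and 460 cm⁻¹, with widths limited to keep them off it. Report the summed area of these four only.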